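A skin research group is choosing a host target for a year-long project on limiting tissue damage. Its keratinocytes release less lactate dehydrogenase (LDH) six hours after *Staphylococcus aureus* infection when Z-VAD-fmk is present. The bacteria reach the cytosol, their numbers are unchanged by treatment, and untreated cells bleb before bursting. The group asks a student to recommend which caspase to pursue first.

**1. What must be settled before ranking caspases?**

The student must establish that caspases account for the protection. Z-VAD-fmk also inhibits staphopain A, a bacterial protease that can drive most early epithelial lysis. If that explains the rescue, the project could spend a year on the wrong organism's enzyme.

**2. Don't the blebbing and unchanged bacterial numbers point to a host target?**

They do not. Staphopain-driven death includes blebbing, and bacteria lacking the enzyme enter cells and initially multiply normally.

**3. What should decide the investment?**

Confirm staphopain A secretion and titrate the drug against purified enzyme. Then compare wild-type, protease-deficient and complemented infections, waiting until the mutant causes measurable lysis. Subtract matched uninfected readings and compute protection as 1 − (drug LDH / vehicle LDH). Retained protection in the mutant implies another target, while lost protection fits direct inhibition or downstream caspases. Pursue a caspase if its knockout protects and its activation precedes rupture. These checks are needed because the bacterial enzyme's share of drug protection inside cells is unknown.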